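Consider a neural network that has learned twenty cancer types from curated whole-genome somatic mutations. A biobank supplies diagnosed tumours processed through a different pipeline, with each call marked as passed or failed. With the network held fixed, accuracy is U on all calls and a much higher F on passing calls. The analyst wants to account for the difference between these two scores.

Suppose a tumour has N real mutations with spectrum p, D scattered errors with spectrum q, and S systematic errors with spectrum s. Its normalised input is

(Np + Dq + Ss) / (N + D + S).

Because q is broad, it adds little to any one of the 96 classes, and the peaks of p remain recognisable. Because s is concentrated, it creates a false peak that recurs across tumours. Its calls also distort regional density. Setting S to zero can therefore repair most of the damage while all D errors remain, which an assumption of diffuse noise would miss.

To locate s, rank classes by their excess in failed calls over passing and training calls of the same cancer type. Inspect those shared across types for repeat context. Remove one candidate's failed calls, measure the accuracy R, and calculate the recovered share as

(R − U) / (F − U).

This share can be about four-fifths. The mechanism is likely rather than proven, and the size may not hold for exomes, other platforms or germline contamination. Verify it on held-out tumours against an equal removal from other classes. Since R generally remains below F, use full filtering in practice.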